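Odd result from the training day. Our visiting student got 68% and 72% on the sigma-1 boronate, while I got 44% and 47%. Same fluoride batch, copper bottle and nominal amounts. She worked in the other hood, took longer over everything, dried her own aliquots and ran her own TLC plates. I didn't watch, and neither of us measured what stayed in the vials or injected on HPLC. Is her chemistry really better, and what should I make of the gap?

I wouldn't conclude that yet. The gap looks repeatable, but TLC only counts what reaches the plate. I'd consider three explanations, in this order:

1. More fluoride stayed on her glass. Longer drying can leave it stuck to the wall, inflating apparent conversion. If 35% stayed behind, her 70% would be about 45% overall. Correct both results for recovery, and shorten drying if losses are high.

2. Your TLC methods differ. Streaking, detector saturation or different integration regions can shift the result. Use the same eluent, spot size and regions.

3. Her reaction really is better. Ask whether her copper sat with the fluoride before the boronate went in. A few minutes together can raise conversion, possibly by letting a copper fluoride complex form first. Drier fluoride or more air exposure can also help, and her block may run at a different temperature. If so, copy her conditions.

The quickest check is to reintegrate each other's saved scans. Then run duplicates side by side from one fluoride batch, watching each other's addition order and pauses, and probing both blocks. Measure the starting activity, the withdrawn quenched mixture and the emptied vial, correcting for decay. Have one person run all the plates, and confirm identity by HPLC with cold standard. Don't rely on HPLC percentages alone, since fluoride can stick to the column.

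Compare TLC product fraction multiplied by the fraction of starting activity recovered. If she still wins, run yours with and without stirring copper and fluoride for 5 minutes at room temperature before adding boronate. If the gap remains, swap hoods to separate technique from equipment. Write down her method before she leaves.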